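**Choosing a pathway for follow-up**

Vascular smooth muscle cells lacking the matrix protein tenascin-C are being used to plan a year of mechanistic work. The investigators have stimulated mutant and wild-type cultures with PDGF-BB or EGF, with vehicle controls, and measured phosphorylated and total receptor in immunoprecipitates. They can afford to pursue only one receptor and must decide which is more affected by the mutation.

Ranking by phospho/total could discard the better candidate. Even at constant total receptor, matrix loss may lower surface abundance while activation per accessible receptor rises, and the effects can cancel.

Before choosing, repeat the stimulations with parallel unstimulated dishes for surface biotinylation. For each receptor and replicate, calculate vehicle-subtracted phospho/total × total receptor ÷ surface receptor, with every term relative to wild type. Tabulate this index beside overall phosphorylation and surface abundance. A receptor showing opposing shifts remains a candidate. Test a downstream response too, since cellular output may follow overall phosphorylation.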